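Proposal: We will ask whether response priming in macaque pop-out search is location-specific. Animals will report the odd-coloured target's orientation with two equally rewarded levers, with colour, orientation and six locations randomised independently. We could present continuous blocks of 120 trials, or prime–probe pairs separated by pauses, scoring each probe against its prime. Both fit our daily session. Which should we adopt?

Review: Reward bias is the familiar objection, but both levers pay equally. The designs differ more importantly in how many delays they let you examine. A design built around one interval cannot distinguish an effect that never generalises from one that generalises later. Pairs would fix that interval at one trial, so an empty result at new locations could be mistaken for strictly local memory.

In humans, response priming can seem restricted to the last target's position, although responses two or more trials old help at other positions. This is provisional and unexplained, and in macaques it is merely a reason to check. Choose continuous blocks, and keep aborted trials in the record when assigning lags. Model about eight lags together, and estimate transfer separately for the first and for a prespecified later window. Then compare a distance-graded rule with both universal and zero transfer, within each animal, checking predictions on withheld sessions.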